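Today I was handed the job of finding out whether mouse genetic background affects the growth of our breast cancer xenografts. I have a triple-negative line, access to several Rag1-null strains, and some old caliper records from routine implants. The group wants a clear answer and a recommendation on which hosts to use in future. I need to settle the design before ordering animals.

Most people would put every tumor in the mammary fat pad, its natural site, and that was my first thought too. But strains that look alike there can differ under the skin. Perhaps the pad supplies support that restrictive hosts lack, though that is untested. Using only the flank would not save me, because a stromal gene such as integrin α11 can affect the same line only in the fat pad. I need strain crossed with site.

1. I will pilot both sites to set timing and estimate variance for group sizes. The evidence for masking comes from one line, with sex and surgery entangled with site, so I need my own effect estimate.
2. I will randomize age-matched females within each strain to flank or fourth fat pad. If money is short, I will cut strains and keep both sites, retaining NOD, BALB/c and C57BL/6 to span the range.
3. Each mouse gets 2.5 million identically prepared cells in 100 µL of phosphate-buffered saline. I will omit Matrigel unless engraftment requires it, since added matrix might hide stromal differences.
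4. I will measure for four weeks, taking volume as length × width²/2. I will compare sites near day 21, because ulceration and necrosis develop above roughly 500 mm³.
5. I will model log volume on strain, site, time and their interactions, with mouse as a random effect. I will test strain by site directly and report each site's strain ratios with confidence intervals. Any histology images get nested within tumors.
6. My check that the assay can reveal a host effect is NOD against C57BL/6 in the flank, where NOD tumors should be larger.

If strains match somewhere, I will call them interchangeable only for tumor size at that site, dose and time. NOD is my starting candidate for flank work, but each recommendation needs data from the site concerned.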